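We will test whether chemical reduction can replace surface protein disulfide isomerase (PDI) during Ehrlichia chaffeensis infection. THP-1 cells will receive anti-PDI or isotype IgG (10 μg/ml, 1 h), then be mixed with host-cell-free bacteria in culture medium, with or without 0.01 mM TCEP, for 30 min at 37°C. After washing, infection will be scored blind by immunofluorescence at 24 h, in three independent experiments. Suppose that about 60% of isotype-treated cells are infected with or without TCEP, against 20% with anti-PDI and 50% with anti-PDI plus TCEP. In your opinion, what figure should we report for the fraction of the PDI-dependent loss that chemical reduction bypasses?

TCEP is present alongside the blocking antibody, and IgG itself contains disulfides. If TCEP disabled the antibody, infection would recover without any true bypass of PDI. The isotype control would not reveal this, because it has no blocking activity to lose.

The conditions are far too mild to make that likely, however. TCEP is at only 10 μM for 30 minutes. Although that exceeds the roughly 70 nM IgG, ordinary culture medium contains around 200 μM cystine, which competes for the reductant. Some exposed interchain bonds might open, but the antibody's chains stay associated noncovalently and generally keep binding antigen. The disulfides that stabilize the binding domains are buried, and reducing them usually takes much harsher, denaturing conditions.

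I would report 75%. Anti-PDI lowers infection by 40 percentage points, from 60% to 20%, and TCEP restores 30 of them, giving (50 − 20)/(60 − 20). The unchanged isotype value shows that TCEP does not simply boost infection generally. Calculate the fraction for each of the three experiments and give the mean with its spread.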